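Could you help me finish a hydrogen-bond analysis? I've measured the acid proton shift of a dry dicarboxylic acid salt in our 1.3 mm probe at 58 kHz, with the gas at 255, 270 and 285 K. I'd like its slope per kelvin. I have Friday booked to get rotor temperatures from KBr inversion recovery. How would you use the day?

Make room for methanol too. Friction probably brings your rotor near ambient, where KBr relaxation and shift can disagree by around 10 K. Relaxation alone could shrink your slope by a third while mirroring the controller. This isn't universal, so Friday should test it.

In the morning, reference bromine at a known temperature under slow spinning, then collect T1 and drift-corrected shifts (−0.025 ppm/K) under your three conditions.

After lunch, repeat with sealed neat methanol: T = 409.0 − 36.54Δ − 21.85Δ² (180–330 K; Δ is peak spacing in ppm). Choose methanol if another span matches within 2 K; otherwise, publish all three slopes.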